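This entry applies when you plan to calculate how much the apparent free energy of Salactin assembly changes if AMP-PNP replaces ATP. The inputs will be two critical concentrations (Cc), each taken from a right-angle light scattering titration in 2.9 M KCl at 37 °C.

1. Start with protein in ATP-free 2.9 M KCl buffer. Quantify it by BCA, as it lacks tryptophan.
2. **Put 17.6% PEG 8000 in both titrations.** Without it, Salactin can pellet with ATP yet show no scattering, leaving you no Cc to calculate from. With it, the values approach those from PEG-free pelleting.
3. Add 3 mM MgATP or 2 mM MgAMP-PNP. Span 1 µM protein for ATP and severalfold less for AMP-PNP, whose threshold is lower.
4. Incubate for three hours at 37 °C and read at 90° and 315 nm. Subtract matched blanks and take each upturn as Cc.
5. Pellet PEG-free series for reference, using 2.5 mM Mg-nucleotide, the same incubation and 436,000 × g for 30 minutes at 37 °C.
6. Calculate ΔΔG = RT ln[Cc(AMP-PNP)/Cc(ATP)], where RT is 2.58 kJ/mol.

Scattering runs roughly 0.1 µM below pelleting. That is about a third of the AMP-PNP value, enough to shift the ratio, so report a separate apparent ΔΔG for each method.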